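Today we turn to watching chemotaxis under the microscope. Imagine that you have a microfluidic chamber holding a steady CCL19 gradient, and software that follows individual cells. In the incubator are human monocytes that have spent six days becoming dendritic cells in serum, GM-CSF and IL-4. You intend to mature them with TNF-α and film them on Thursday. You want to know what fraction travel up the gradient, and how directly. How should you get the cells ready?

The usual move is to drop TNF-α into the existing flask, and its flaw is that the flask still holds IL-4. The cytokine that helped make these cells now works against their maturation. Expect only a third to a half as much CCR7, the receptor they need to sense your gradient. A camera depends on that receptor just as a filter assay does.

Could you exchange half the medium? That is unlikely to help enough, because a single nanogram per milliliter still inhibits. Could you wash tomorrow? Suppression shows within eight hours. The IL-4 has to go first.

So gather the cells, remembering those that float. Centrifuge them and pour off the spent medium. Fill the tube with cytokine-free RPMI, resuspend and spin again, for two or three washes altogether. This is the step to be fussy about. Then put them into fresh RPMI with 10% serum, 1000 units per milliliter of GM-CSF and 20 nanograms per milliliter of TNF-α. Don't substitute IL-13, which also suppresses CCR7. Harvest at 48 hours, when they will still be viable dendritic cells.

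The first time you use a donor, carry along an immature sample and one matured with IL-4. Confirm identity with CD1a and DC-SIGN, then stain CD83, CCR7 and CD25 together. Why all three? IL-4 favors cells that display CD83 but lack the other two.

Now film each preparation both with and without chemokine. IL-4 can increase background migration, so each needs its own baseline. Calculate the fraction moving up the gradient and each track's forward displacement divided by its path length, and compare both with that baseline.

Those controls also test my advice, which rests on one laboratory's serum-containing cultures. It concerns TNF-α alone. With LPS or CD40L, IL-4 has little effect on CCR7, and the value of withdrawal in PGE₂ cocktails or in vivo is unknown.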